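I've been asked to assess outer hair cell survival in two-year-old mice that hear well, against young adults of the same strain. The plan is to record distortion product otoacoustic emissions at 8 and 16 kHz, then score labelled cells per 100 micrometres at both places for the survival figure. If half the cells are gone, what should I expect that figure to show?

Starting densities differ between strains, but my reference animals come from the same one.

I do wonder whether I'm using a measure that stays full while its source dwindles. Yeast with spare Pex7 carrier keep delivering proteins to peroxisomes despite a transport defect. Old mice can also keep their emissions after losing half or more of their apical outer hair cells, perhaps because the remainder suffice.

Such masking needs some step at which the survivors can stand in for the missing. My figure comes from counts, where each cell adds exactly one and there is no ceiling to hide behind.

So I expect about 50%, within sampling error, whatever the emissions do. I'll run the plan as written, dividing old density by mean young density at each place, and read the result at face value.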